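Some macrophages in the mouse colon lack CD64, the surface protein normally used to exclude them from dendritic cell counts. They also carry dendritic markers. The standard sorting rule therefore accepts them, inflating the count and distorting the functions attributed to dendritic cells.

In rat spleen, most marginal zone B cells carry CD4, although their mouse counterparts don't. Anyone who borrows the mouse rule, and calls every CD4-positive lymphocyte a T cell, will find too many T cells.

Each rule has travelled beyond the setting that justified it.

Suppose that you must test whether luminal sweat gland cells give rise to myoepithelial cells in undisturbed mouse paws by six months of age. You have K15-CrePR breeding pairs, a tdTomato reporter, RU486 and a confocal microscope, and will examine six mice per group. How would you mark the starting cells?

Your conclusion rests on one identifier, so any other population sharing it will be mistaken for your target.

| Part | Colon | Spleen | Sweat gland |
|---|---|---|---|
| Identifier | Sorting rule | CD4 | K15-CrePR |
| Changed setting | Tissue | Species | Age, probably |
| Extra cells | Macrophages | B cells | Myoepithelial cells |

Directly marked myoepithelial cells would falsely suggest that luminal cells make both layers. Unlike the immunologists, you can't repair this with an extra stain at the end, because staining doesn't reveal ancestry.

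K15 appears selective in developing glands, whereas even two days of adult induction can mark both layers. Give RU486 daily on postnatal days 5–9, then wait until day 180, keeping vehicle controls. Findings differ among labs, so stain day-22 littermates for luminal K18 and myoepithelial p63. Proceed only if myoepithelial cells are a near-zero fraction of labelled coil cells.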